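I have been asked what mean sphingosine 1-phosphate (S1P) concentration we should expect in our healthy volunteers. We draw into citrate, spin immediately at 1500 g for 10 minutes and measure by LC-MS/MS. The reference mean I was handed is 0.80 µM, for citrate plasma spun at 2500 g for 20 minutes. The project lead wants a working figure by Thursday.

My instinct is to go above 0.80, since platelets store S1P and our spin is gentler. But a large excess belongs to platelet-rich plasma, the kind left by 300 g. Our setting may already clear most platelets. Meanwhile, 20 minutes at 2000 g or more can push S1P up slightly, possibly because packed erythrocytes release it. The reference could be the higher one.

So I need platelet counts for both preparations first. Settings won't tell me, because clearance differs between labs for unknown reasons. I also need both values corrected alike for citrate dilution.

If counts confirm removal, I'll pencil in 0.9 × 0.80 = 0.72 µM and label the multiplier a guess. If many platelets remain, I'll withhold that figure and have future plasma separated and re-spun at 15,000 g for 10 minutes before freezing.

Labs disagree about the rise, so I should test it here. I'll divide each volunteer's fresh blood between the protocols, calculate exp(mean(ln(ours/reference))) with a confidence interval, and multiply 0.80 by that instead.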